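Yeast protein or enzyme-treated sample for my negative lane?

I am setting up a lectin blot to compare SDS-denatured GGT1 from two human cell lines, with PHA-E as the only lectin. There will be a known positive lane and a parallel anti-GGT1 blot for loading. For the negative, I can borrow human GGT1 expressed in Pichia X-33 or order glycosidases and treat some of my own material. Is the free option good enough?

Yes, it is. The trouble with that yeast protein arises with ECL, GSL-1 and EEL, which can bind it on sandwich arrays even though its detected N-glycans are all high-mannose. Used as their negative, it can mask real positives. Findings differ between labs, so check any control with each lectin in your own setup.

You are using PHA-E, which does not bind this form of GGT1 on blots or arrays, and your planned lanes will let you confirm that as you go. Skip the enzymes and borrow the Pichia protein.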